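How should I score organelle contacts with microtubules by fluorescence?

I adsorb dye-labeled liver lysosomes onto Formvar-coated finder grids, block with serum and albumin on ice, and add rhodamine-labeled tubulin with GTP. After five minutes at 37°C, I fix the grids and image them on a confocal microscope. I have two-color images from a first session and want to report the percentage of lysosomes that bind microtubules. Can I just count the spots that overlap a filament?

That count may be inflated. Formvar blocked only on ice can still hold microtubules at 37°C, and filaments stuck to the film will cross lysosomes by chance, whichever microscope you use. Repeat the experiment with a second block at 37°C before the tubulin goes on.

1. Adsorb the lysosomes for 10–15 minutes on ice.
2. Block on ice for 10 minutes in 10% normal goat serum in 20 mM Tris-buffered saline, pH 7.5, with protease inhibitor cocktail at 1:100.
3. Follow with 3 minutes on ice in 5% bovine serum albumin in that saline.
4. Rinse in cold 80 mM PIPES, pH 6.9, 2 mM MgCl₂, 0.5 mM EGTA.
5. **Block again in 10% goat serum with inhibitors for 15 minutes at 37°C**, then rinse briefly in buffer.
6. Float the grid on cold labeled tubulin, for example 2 mg/mL rich in microtubule-associated proteins, with 1 mM GTP and 5% glycerol. Move it to a humid chamber at 37°C.
7. After about 5 minutes, fix in 1% glutaraldehyde for 5 minutes at room temperature, rinse, and image.

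Warming may expose uncovered sites on the film. That explanation is unproven, but plain warm buffer would supply nothing to cover them.

The evidence is mostly qualitative and comes from one electron microscopy assay, so test your setup before scoring. Count filaments in random fields on lysosome-free grids that are unblocked, cold-blocked, or blocked at both temperatures. The first confirms polymerization, the second shows your earlier background, and the third should be almost empty. If it is not, lengthen the warm block and retest.

Then compare lysosomes with similarly sized latex beads blocked identically. Image tubulin alone for aggregates you might miscount, and lysosomes with GTP alone for damage. Overlap above the bead level supports association, although confocal resolution cannot establish physical contact, and the assay cannot separate capture from nucleation.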